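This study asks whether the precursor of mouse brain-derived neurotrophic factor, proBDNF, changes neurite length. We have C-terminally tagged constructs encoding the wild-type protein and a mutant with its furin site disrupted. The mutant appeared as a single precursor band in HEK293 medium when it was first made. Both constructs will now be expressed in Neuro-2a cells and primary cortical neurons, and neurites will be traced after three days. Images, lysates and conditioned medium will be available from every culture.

Neurite results will be interpreted only after processing has been measured in each host. The HEK293 blot cannot establish that the mutant stays intact in neural cells, which have their own proteases. Any mature BDNF they release could produce effects that we would wrongly assign to proBDNF. GDF15 R193A, for example, resists processing in SW480 yet yields mature-sized protein in Caco-2. That evidence is narrow and does not tell us whether BDNF will do likewise, so we will check directly.

1. We will scan the entire precursor, including the mature domain, for two arginines separated by two residues. Matches are only candidates, since folding may hide them.

2. We will estimate each product at 0.11 kDa per residue, plus tag and glycans, and confirm that it retains the epitope. A cut near the normal site could pass for ordinary mature BDNF.

3. As the decisive control, we will run empty vector, wild type and mutant in both neural hosts, with HEK293 alongside. The tag will distinguish our protein from endogenous BDNF.

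4. We will judge cleavage on reducing blots of conditioned medium. Lysates can be dominated by precursor even when the secreted protein is processed.

5. Using unsaturated bands, we will calculate processed fraction = mature/(mature + precursor), comparing mutant with wild type within each host. Precursor retained in the matrix can inflate this value.

6. If mature-sized protein persists, we will apply convertase and metalloproteinase inhibitors separately. A suspected backup site will be tested with a double mutant, whose secretion we will confirm, or by identifying the product's N-terminus.

7. We will compare neurite length among constructs, with independent cultures as replicates. An effect will be assigned to proBDNF alone only where mature protein is negligible. Elsewhere, we will change the host or construct first.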